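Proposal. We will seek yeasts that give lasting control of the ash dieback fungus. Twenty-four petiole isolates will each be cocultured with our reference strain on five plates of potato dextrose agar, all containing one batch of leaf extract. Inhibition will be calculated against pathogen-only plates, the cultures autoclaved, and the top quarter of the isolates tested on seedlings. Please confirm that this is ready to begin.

Review. Variable leaf extract would be my usual objection, but a single batch removes it. My difficulty is that a lasting effect is being inferred from performance during treatment. Slowing an organism and leaving it unable to recover are separate properties, and a test of one cannot be trusted to rank the other. Your best inhibitor could leave the fungus fully viable, while a middling one kills it, perhaps by lysis once the colony has expanded. You would reject the latter and autoclave the evidence.

Please revise before starting. Add at least one more pathogen strain, because a yeast that kills one may barely harm another. Add a non-antagonistic isolate too, to show how much inhibition comes from simply having a neighbour. Before discarding anything, subculture a standard plug of pathogen from a fixed position on every plate, away from the yeast. When control plugs have grown well, in roughly a fortnight, calculate vitality as 100 × treated regrowth/control regrowth, excluding the plug. Tabulate it beside inhibition for each strain. Killers are not yet known to protect plants better, so give seedling places both to them and to the strongest reversible inhibitors.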